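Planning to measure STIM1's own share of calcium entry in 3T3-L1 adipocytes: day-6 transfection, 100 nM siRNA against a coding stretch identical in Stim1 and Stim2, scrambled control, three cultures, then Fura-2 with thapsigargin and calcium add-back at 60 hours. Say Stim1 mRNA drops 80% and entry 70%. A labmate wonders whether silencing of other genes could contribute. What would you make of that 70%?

I picture the guide strand entering an adipocyte on day 6. Within hours it is loaded into Argonaute and testing transcripts for complementarity. It finds its site in Stim1 and cuts. Then it meets Stim2, finds exactly the same site, and cuts that too. Local RNA folding might alter the efficiency, but I'd expect substantial loss of both messages, and declining levels of both proteins over 60 hours. Neither the scrambled control nor the Stim1 measurement would reveal this.

Now the cell meets thapsigargin. Its ER calcium drains over several minutes, which would normally engage STIM2 first and then STIM1, both opening Orai channels. At add-back, this cell is short of both sensors. How much does that matter? STIM1 usually dominates after full store depletion, so it may well account for most of the drop. But STIM2 can support the entry that remains when STIM1 is scarce. To call the whole 70% STIM1's, I'd have to assume STIM2 contributes almost nothing in these adipocytes, which is part of the very question being asked.

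At 100 nM, the guide may also repress unrelated transcripts through seed matches. That is possible, but much less likely to explain a large loss of entry than perfect matches to both ER calcium sensors.

So I think your labmate is right, and I'd read the 70% as the effect of a probable combined STIM1 and STIM2 knockdown, from which STIM1's own share can't be extracted. I'd switch to two independent siRNAs against sequences unique to Stim1, at the lowest effective dose, and confirm that STIM1 protein falls while STIM2 is preserved. A Stim2-only knockdown alongside them, with the present siRNA as the double knockdown, would show how much each sensor matters.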